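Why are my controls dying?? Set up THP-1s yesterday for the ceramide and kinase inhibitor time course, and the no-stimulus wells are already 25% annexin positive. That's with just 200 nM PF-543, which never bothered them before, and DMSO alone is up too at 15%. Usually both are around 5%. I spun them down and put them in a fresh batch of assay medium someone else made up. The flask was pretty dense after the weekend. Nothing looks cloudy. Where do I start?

Start with the new medium, with the overgrown flask a close second. DMSO alone is up too, so PF-543 is probably just adding to existing stress.

1. Check the recipe with whoever made it, especially serum, glutamine, pH and 2-mercaptoethanol (usually 50 µM). Ask whether the serum was delipidated, charcoal-stripped or reduced. That can stress cells and cuts their outside supply of S1P, which might make 200 nM PF-543 harder to tolerate. Remake it if in doubt.
2. Stain the source flask today. If it's also high, blame crowding, and keep cells at 0.2 to 0.8 million/mL for a week or thaw a fresh vial.
3. Compare healthy cells overnight in trusted and new medium, each untreated, with DMSO and with PF-543. If only the new medium kills, replace it. If only treated wells suffer in both media, use fresh stocks and keep DMSO at 0.1% or less.

Restart the time course once baseline is near 5%, spinning gently at 200 g for five minutes.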